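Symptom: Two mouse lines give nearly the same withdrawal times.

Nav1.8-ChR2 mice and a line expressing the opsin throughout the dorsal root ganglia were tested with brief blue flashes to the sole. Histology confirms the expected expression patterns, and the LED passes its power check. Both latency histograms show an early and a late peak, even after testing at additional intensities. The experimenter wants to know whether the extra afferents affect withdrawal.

Possible cause: All the flashes share an instantaneous onset, which forces afferents to fire together and can mask differences between populations. Changing brightness leaves that onset intact.

Remedy: Vary the light's time course. Clamp the source, hold the spot size constant and add a linear rise from zero over 15 s, stopping at withdrawal. As a starting point, choose a final intensity that makes the quicker line respond within about 1–2 s, and apply it to everyone. Counterbalance flashes with at least seven ramps per animal, allowing two minutes or more between trials.

Readout: Draw cumulative latency curves for each waveform, retaining failures to respond as censored at the cutoff. Compare per-mouse ramp medians and coefficients of variation (SD divided by mean). One line may respond consistently while individuals of the other swing between early and very late withdrawal.

Cautions: Check late trials for a paw that left the beam, and test heating in opsin-negative mice. Later withdrawal need not mean less pain. This approach has had little replication and may not separate your lines.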